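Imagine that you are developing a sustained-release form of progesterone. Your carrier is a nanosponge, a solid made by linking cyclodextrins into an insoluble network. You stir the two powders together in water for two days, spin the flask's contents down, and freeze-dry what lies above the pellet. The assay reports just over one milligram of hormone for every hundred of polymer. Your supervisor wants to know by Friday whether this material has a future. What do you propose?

A loading figure reflects how much dissolved drug the carrier was offered, as well as how tightly it binds. In water, binding is strong, but nearly all your progesterone sits there as crystals. Ethanol sacrifices some hydrophobic driving force and can offer on the order of a thousand times more molecules in solution. For a network with room between its crosslinks, that appears to be a good trade. Notice, too, where insoluble loaded particles go in a centrifuge. You threw that pellet away.

So propose a soak in absolute ethanol. First make sure the polymer survives it, because some networks turn to a sticky mass. Dissolve the hormone fully at ten milligrams per millilitre, add five milligrams of sponge per millilitre, and stir for forty-eight hours in the dark. Filter, dry the solid for three days at twenty-five degrees, then extract and assay it.

The reward can be about a factor of ten. Our explanation is unproven and may not suit every drug, so include water and half-strength ethanol, recovered identically, and check for surface crystals before believing the number.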